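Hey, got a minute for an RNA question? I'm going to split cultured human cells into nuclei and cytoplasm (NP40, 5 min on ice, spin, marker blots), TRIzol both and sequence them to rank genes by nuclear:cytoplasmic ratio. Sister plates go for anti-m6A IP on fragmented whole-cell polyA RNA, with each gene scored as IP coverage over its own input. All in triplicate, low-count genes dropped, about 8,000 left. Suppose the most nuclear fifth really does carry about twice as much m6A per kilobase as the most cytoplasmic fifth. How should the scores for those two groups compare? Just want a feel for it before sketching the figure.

Your score responds to the fraction of a gene's fragments that the antibody pulls down. Dividing by that gene's input cancels expression, and fragmenting first largely removes the advantage a long transcript would have in an intact-RNA IP. That makes it a reasonable relative measure of m6A per kilobase, provided you sum coverage over the same exonic regions in both libraries.

The main thing that could hide the difference is compression. Unmethylated fragments come down at some background rate, and a fragment with two neighbouring sites can only be captured once. If background supplied a quarter of the cytoplasmic group's score, a true doubling would appear as 1.75-fold, and if it supplied half, you'd see 1.5-fold. Erasing the difference would take a very poor IP or nearly every fragment already being methylated. With typically a few sites per transcript and short fragments, that saturation is unlikely.

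I also considered whether nuclear enrichment itself could distort the score. Nuclear transcripts can carry retained introns, which could dilute a whole-gene average, but polyA selection and exonic counting keep that small. Your IP uses whole-cell RNA from separate plates, so it includes the nuclear molecules, provided lysis is complete, and shares no measured denominator with the localisation ratio. If methylation were equal between the groups, you'd expect broadly similar scores.

So sketch the most nuclear fifth higher, with a median somewhat under twice that of the most cytoplasmic fifth. My rough expectation for a decent IP is 1.5- to 2-fold, or 0.6 to 1 unit on a log2 IP/input axis. Draw broad, overlapping distributions, though with about 1,600 genes per group the shift should be clear. Library normalisation sets where zero falls on that axis, but leaves the gap between the groups unchanged.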